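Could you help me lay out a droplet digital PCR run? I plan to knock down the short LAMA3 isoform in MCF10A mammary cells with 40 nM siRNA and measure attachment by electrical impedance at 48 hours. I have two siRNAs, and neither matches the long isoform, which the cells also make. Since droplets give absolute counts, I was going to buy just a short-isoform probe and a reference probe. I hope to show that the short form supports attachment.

Order assays for the long form, any other expressed isoform and a shared region as well. In your cells, an siRNA matching one LAMA3 isoform can increase or decrease the others, typically by less than it changes its target. That change is in the RNA itself, so counting the short form precisely won't reveal it.

1. Transfect each siRNA separately, with mock and non-targeting wells, on three independent occasions.
2. Harvest at your attachment dose and time, and run all assays in technical triplicate.
3. Divide each isoform's concentration by the reference concentration, then by the corresponding non-targeting value.
4. Compare siRNAs. Matching long-form shifts hint at a response to target loss, so try rescue before assigning function. Conflicting shifts hint at off-target effects, so first try a reduced dose or more siRNAs.

If the siblings sit within control scatter, call the knockdown selective for short-form mRNA under these conditions. If they fall equally, treat it as knockdown of all LAMA3. If they rise or fall less, report the changed ratio and leave open that they affect attachment.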